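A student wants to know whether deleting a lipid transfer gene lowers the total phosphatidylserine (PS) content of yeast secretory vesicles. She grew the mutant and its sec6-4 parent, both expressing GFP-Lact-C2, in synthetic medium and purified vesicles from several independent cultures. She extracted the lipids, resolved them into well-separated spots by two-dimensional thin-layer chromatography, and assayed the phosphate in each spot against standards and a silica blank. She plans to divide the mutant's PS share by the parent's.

The right calculation follows from what produces each reading.

Suppose an extract contains L moles of phospholipid phosphate, of which a fraction x belongs to PS. Each PS molecule carries one phosphate. If a fraction k of the lipid is recovered from the plate, the blank-corrected PS spot contains kxL, and all the phospholipid spots together contain kL. Dividing the first by the second gives x, provided that recovery is similar across lipid classes. Vesicle yield and recovery both cancel because they multiply the signal.

An added term would not cancel. Such a term arises when exposed PS is estimated from Lact-C2 fluorescence, since even vesicles without PS give a signal, especially after growth in synthetic medium. Fluorescence per phospholipid is then modelled as B + aE, where B is background, E is exposed PS and a is a constant. The mutant-to-parent ratio is pulled toward one, so B must first be measured on PS-free cho1Δ vesicles from the same medium and subtracted.

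These cells express the probe, but the student's numbers come from phosphate in separated lipids. Probe binding contributes nothing to them, so B does not enter her equation. Her planned ratio is correct, and she can proceed as follows.

1. Convert each blank-corrected reading to moles of phosphate using the standards.
2. Divide the PS phosphate by the sum over all phospholipid spots to obtain x.
3. Calculate x(mutant) / x(parent) for each pair of preparations grown together.
4. Report the mean ratio with a confidence interval, and test the difference using independent preparations as replicates.

A ratio of 0.8 would mean just what it appears to mean, that the PS share has fallen by a fifth. This value covers both membrane leaflets together, which is what her question about total content requires.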